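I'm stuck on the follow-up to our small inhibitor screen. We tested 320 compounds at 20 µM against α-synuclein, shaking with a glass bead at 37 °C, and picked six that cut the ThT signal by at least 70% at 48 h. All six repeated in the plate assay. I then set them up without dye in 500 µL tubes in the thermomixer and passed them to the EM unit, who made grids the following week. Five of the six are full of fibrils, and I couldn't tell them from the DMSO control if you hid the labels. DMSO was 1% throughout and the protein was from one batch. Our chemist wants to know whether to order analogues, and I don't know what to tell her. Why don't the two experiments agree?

My best bet is that the five lower ThT fluorescence without preventing fibrils, an artefact that would repeat perfectly in the plate. Ask your chemist to hold off for now, although the EM has not yet ruled out real inhibition.

1. The compounds may quench or displace ThT. Add each at 20 µM to finished fibrils with dye and read within minutes against DMSO. An immediate drop approaching 70% would explain the hit, so do this first.
2. They may only delay aggregation, and the samples caught up while waiting for grids. Record full curves and make grids at 48 h, as dried, stained grids keep well.
3. The tubes may aggregate faster because agitation and surfaces differ. Take your EM samples directly from the assay wells.

EM is also poor at measuring amounts, so a sample with 70% fewer fibrils can still look full. For the deciding experiment, repeat the plate with and without dye, spin samples at 48 h (about 100,000 g for 30 minutes) and quantify soluble synuclein by SDS-PAGE. Real inhibitors should leave clearly more than DMSO does.

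The sixth compound is your best candidate, but include it, since an empty grid can reflect poor adsorption. Order analogues of whichever preserve soluble protein dose-dependently. If none do, retest the weaker screen hits that pass the quenching check.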